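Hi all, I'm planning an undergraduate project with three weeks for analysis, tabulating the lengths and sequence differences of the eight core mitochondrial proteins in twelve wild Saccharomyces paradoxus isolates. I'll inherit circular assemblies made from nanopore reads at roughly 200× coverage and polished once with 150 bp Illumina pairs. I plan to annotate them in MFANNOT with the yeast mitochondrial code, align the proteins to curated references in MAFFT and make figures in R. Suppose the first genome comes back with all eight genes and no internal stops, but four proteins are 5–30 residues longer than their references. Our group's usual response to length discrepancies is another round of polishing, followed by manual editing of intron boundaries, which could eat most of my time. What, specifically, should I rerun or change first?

I first wonder whether the sequence is wrong. Too little polishing leaves nanopore homopolymer errors, while repeated polishing can introduce changes where short reads map ambiguously in AT-rich repeats. But leftover indels usually cause frameshifts and premature stops. With 200× coverage, an Illumina polish and eight uninterrupted genes, I see little to gain from another round.

Wrong intron boundaries could add residues without breaking the frame. However, of these eight genes, normally only COX1 and COB have introns in Saccharomyces, so that explains at most two of the four. Real variation is plausible for the repetitive Var1, but I wouldn't expect it to lengthen several conserved respiratory proteins at once.

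That leaves where the annotation starts each gene. A strict start rule can miss real alternative starts, while a permissive one extends genes into their leaders. The yeast mitochondrial code reads ATA as methionine and allows it as a start, and these leaders are so AT-rich that an upstream, in-frame ATA can easily occur by chance. In-frame TAA stops are common there too, which would keep such extensions short. That fits 5 to 30 extra residues with no internal stops, although I haven't yet seen where those residues lie.

Would switching genetic codes help? The mould mitochondrial code would read CTN as leucine instead of threonine and ATA as isoleucine, creating false differences in the very table I want. I'd keep code 3.

So I'd change the start assignments first, after looking at the four MAFFT alignments to confirm that the extra residues are N-terminal overhangs. Wherever one begins at ATA or another alternative start and an in-frame ATG lines up with the reference start, I'd move the start to that ATG, retranslate and realign, scripting the same rule for all twelve isolates. I'd leave internal insertions untrimmed, since those in Var1 especially may be real. I'm fairly confident this will resolve most of the discrepancies in about a day, without repolishing.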